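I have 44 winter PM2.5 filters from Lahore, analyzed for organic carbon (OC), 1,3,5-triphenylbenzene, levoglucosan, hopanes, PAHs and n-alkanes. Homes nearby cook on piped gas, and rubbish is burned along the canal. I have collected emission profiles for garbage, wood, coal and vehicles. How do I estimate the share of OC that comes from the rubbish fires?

Run a chemical mass balance with natural gas added, although it lacks a unique tracer. Gas can supply just 1–2% of OC yet much of the fitted PAHs. Without it, garbage can inherit those PAHs and grow by roughly half, because triphenylbenzene is only one weighted constraint among many.

That size rests on limited evidence, so rerun with only gas removed and compare every source. Keep gas in the base result even if R² and χ² barely move or unapportioned OC shrinks without it. Neither shows that the omission is harmless.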